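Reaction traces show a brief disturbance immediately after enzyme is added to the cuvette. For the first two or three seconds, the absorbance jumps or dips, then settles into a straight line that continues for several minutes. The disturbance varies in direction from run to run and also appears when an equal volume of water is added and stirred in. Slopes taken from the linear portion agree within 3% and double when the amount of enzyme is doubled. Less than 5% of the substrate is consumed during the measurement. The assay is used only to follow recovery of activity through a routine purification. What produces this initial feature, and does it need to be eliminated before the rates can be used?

This is a mixing artefact, and it does not need to be eliminated. Adding and stirring liquid briefly disturbs the light path through small bubbles, swirling dust, refractive index differences or the stirrer itself crossing the beam. Its appearance with water and its random direction show that it is not an enzymatic burst or lag.

The rates are sound, since they are linear, reproducible, proportional to enzyme and measured with little substrate depletion. For routine use:

- Mix the same way each time, discard the first 5 to 10 seconds, and fit a fixed window, such as 10 to 70 seconds.
- Use the fitted slope rather than the change from the first reading, so that any offset from the addition has no effect.
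- Dilute very active fractions enough to keep that window linear and substrate consumption below about 5 to 10%.

The disturbance would only deserve attention if it began to extend into the fitting window. In that case, stir more gently, keep the enzyme addition to a few percent of the total volume, and bring the buffer to assay temperature beforehand so that bubbles do not form on the walls.

For crude fractions, one blank without substrate is worthwhile, because settling particles can cause a sustained drift. Otherwise, carry on, multiplying each activity per millilitre by the fraction volume to calculate recovery.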